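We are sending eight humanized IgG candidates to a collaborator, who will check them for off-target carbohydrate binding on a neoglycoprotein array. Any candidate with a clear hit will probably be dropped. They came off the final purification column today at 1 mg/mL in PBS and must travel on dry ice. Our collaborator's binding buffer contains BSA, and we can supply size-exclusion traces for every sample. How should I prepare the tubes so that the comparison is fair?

Most people would ship them in pure PBS and rely on the traces. However, unprotected freezing can create selective-looking binding that size exclusion misses, costing you a good candidate. Measure concentrations, keep unfrozen references, and add one volume of 10% BSA to nine of antibody before freezing single-use aliquots. The IgG is then 0.9 mg/mL. Include an identically treated control IgG against a known protein. Ask your collaborator to judge quality from damage-sensitive spots, such as dinitrophenylated BSA and Kdo trisaccharide, and retest fresh material before dropping any candidate that binds only there.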